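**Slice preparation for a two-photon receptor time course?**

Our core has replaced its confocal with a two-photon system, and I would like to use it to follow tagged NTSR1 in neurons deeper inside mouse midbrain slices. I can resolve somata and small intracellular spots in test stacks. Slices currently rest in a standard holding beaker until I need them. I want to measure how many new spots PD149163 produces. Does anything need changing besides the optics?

**Best answer**

A slice can internalize NTSR1 before you collect a single frame, probably because cutting releases its own neurotensin. No microscope undoes this. Standard holding can leave you with a spotty baseline and fewer surface receptors available to respond.

Put 1 μM SR48692, a reversible antagonist, in the beaker for the entire room-temperature hold. You can also add it to the preceding 30-minute recovery at 33 °C. Switch to drug-free, carbogenated ACSF at 31–34 °C only at the rig. Record a baseline, apply 10 μM PD149163, and scan every quarter hour for an hour, scoring each slice against itself. At that dose, lingering antagonist does not prevent a clear response, although it could skew onset rates or potency estimates.

Counts should not climb in untreated or continuously blocked controls. Extend the washout if well-outlined cells respond slowly.

The gain over standard holding has not been quantified, so stimulate a few unprotected slices too and see what it amounts to at your imaging depth.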